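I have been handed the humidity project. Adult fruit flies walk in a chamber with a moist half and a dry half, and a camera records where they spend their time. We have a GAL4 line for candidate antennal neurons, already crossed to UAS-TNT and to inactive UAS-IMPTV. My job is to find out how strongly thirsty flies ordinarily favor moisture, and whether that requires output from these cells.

Which of these flies would show me ordinary behavior? Both crosses put a foreign protein into the neurons, and even the inactive toxin can blunt a response partway toward the silenced level. I don't know whether that happens for humidity, so I have to measure it.

I'll add flies carrying UAS-TNT and the driver's empty landing site, which express neither toxin. Driver-only flies will cover GAL4 itself. Everything gets the same background, water deprivation and test sessions.

Each chamber supplies one score, moist time minus dry time, divided by total time. The empty-site mean is my figure for ordinary moisture seeking.

Then I'll use Tukey intervals for three comparisons. Empty-site minus TNT gives the full loss. IMPTV minus TNT gives the part due to synaptic block, provided expression is similar. Empty-site minus IMPTV gives what disappears without cleavage.

If IMPTV lands in the middle, I'll call it intermediate and note that some of the deficit may be nonspecific. If it falls as low as TNT, I can't credit silencing.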